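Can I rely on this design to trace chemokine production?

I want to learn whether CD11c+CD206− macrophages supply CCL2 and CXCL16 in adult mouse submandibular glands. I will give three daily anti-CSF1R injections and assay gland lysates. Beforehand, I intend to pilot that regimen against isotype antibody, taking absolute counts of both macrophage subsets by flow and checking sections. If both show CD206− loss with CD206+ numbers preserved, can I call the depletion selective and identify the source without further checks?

Yes, that result lets you treat your regimen as selective for cell number. It does not by itself identify the source. Surviving CD206+ cells may function differently under CSF1R blockade, and a lost macrophage could have been prompting another cell to make the chemokine.

Your pilot is the essential step. Marked loss of CD11c+CD206− cells is established in this gland, but CD206+ cells can be relatively spared in one lab and substantially depleted in another. Nobody knows whether dose, route or something else is responsible, so copying a schedule is no substitute for testing it.

1. Treat three or four mice exactly as you will in the main experiment, including the harvest day. Give isotype antibody to the same number, matching age and sex.

2. Run one gland from each mouse with counting beads. For each subset, cells per gland equals cell events ÷ bead events × beads added ÷ fraction of the gland in the tube. Percent of CD45+ can conceal a loss because that denominator is mostly macrophages.

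3. Stain sections of the other gland for IBA1 and CD163, using CD163 to mark the CD206+ population, which flow is said to undercount.

4. Accept selectivity if both readouts meet your criterion. A smaller fall in CD206+ cells than in CD206− cells still means that you have depleted both.

5. Size any sorting experiment by taking 1.5 times the cells needed, dividing by the yield per treated mouse and rounding up. Do this for both subsets and keep the higher number. Before the pilot, use 5–20% of normal yield as a working guess.

If the pilot passes, run the lysate assays and follow any decrease with in situ hybridisation plus subset markers to locate the producers. If both subsets fall, report the lysate results as effects of broad macrophage depletion and use the in situ staining to assign the source.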